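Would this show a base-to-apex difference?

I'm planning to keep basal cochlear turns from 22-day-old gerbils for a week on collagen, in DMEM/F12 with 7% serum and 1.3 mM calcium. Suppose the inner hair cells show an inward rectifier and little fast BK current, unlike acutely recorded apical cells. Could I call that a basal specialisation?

Best answer

No, because only one group will have lived in a dish. Adult traits that need ongoing input can fade when it is withdrawn. Your calcium level closes most resting transducer channels and removes a depolarisation that maintains maturity, so regression could pass for a regional difference.

Neither survival nor regression is established for basal explants. Apical gerbil cells, however, stay recordable for at least eight days in such medium and develop just your pattern: BK disappears by about day 5, and the immature inward rectifier reaches about 100 pA by day 8.

Compare both regions acutely first. If you need cultures, run both for equal times, with and without buffering to about 40 µM free calcium (roughly 2.2 mM HEDTA, checked in your medium). That preserves more apical BK by increasing resting transducer current, and should help basal cells if they regress for the same reason.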